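An eye specialist would naturally assume that a gap visible in several scan slices is real. I read, though, that ordinary optical coherence tomography registers only one polarization, and that collagen can shift light out of it. Sound tissue beside the optic nerve then appears absent from several views at once.

A protein engineer would similarly trust a mutation carried by every selected clone. Yet those clones may descend from one variant that dominated the library before selection, possibly by a bottleneck. Both people would be counting one piece of evidence many times.

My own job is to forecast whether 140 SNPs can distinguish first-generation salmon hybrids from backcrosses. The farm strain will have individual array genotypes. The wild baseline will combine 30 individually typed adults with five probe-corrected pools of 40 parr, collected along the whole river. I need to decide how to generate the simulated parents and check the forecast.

Most of my wild data will come through a single procedure. Checking one portion against another would leave that procedure's errors untouched. A held-out pool would be one more slice from the scanner, or one more sibling clone.

The reading only tells me where to look. What is known of array pools is that they can push Fst upward despite correction, probably partly by missing scarce alleles. My simulated parents would be too different, and their offspring too easily sorted. The adults can't isolate this error, since they are different fish.

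So I'll get individual genotypes for the parr in a couple of pools outside the calibration set, and calculate their Fst against the farm strain both ways. Because the wild baseline is partly pooled, it needs adjusting, whereas the farm baseline doesn't. I'll substitute 0.025 and 0.975 for pooled zeros and ones, then keep the first Beta(200f, 200(1 − f)) draw that brings each wild frequency f closer to the farm's. If panel Fst falls by less than the measured inflation, I'll lower the 200 before generating parents.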